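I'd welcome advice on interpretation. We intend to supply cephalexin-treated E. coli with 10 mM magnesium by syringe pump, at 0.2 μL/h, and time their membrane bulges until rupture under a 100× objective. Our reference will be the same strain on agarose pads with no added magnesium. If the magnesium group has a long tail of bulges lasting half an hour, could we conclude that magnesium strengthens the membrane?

Your measurement assumes that a tenuously connected object stays put while liquid is replaced around it. When such a connection fails, a change of location is easily read as a change of properties. Enzymes bound to mineral particles offer a chemical example: they can leach off, and the particles' falling activity looks like enzyme damage unless someone also assays the liquid.

Your enzyme, so to speak, is the bulge, and your particle is the bacterium. What the analogy can't tell you is that a bulge pulled free stops enlarging. It escapes the rising tension that would burst it, so your long tail could consist of loose bulges with perfectly ordinary membranes.

You couldn't yet credit magnesium, then. Even slow perfusion lengthens lifetimes, probably partly by this route. Run a magnesium-free control in the same device, with identical drug, pumping and medium switch, and compare against that. Take frames at most two seconds apart, and log detachment separately when a gap opens or a bulge moves by itself. Give the detached fraction for both groups, and show lifetimes with and without those bulges, since simply discarding them introduces another bias.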